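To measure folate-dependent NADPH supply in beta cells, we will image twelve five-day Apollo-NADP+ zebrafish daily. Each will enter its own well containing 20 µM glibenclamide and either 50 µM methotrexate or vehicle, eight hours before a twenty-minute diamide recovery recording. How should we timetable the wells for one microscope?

The timetable would tie the inhibitor's duration to the stressor's, and long exposures let drugs act beyond their targets. Lysosome blockers, for instance, can eventually alter recycling-reporter counts in cells incapable of recycling, possibly through side effects.

Here prolonged methotrexate may inhibit NAD kinase, preventing the NADP+ expansion that makes a folate block visible. Co-treatment erases the effect and would suggest no folate contribution, so each well needs two dosing times.

1. Start glibenclamide at half-hour intervals, alternating groups.
2. Add methotrexate or vehicle seven hours after each start.
3. Image one hour later, preserving the full eight-hour stress.
4. Compare recovery plateaus, which late methotrexate lowers. Record half-times too, but expect no detectable difference.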